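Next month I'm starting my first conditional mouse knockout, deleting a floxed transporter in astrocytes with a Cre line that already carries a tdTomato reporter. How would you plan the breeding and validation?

I'd breed Cre-positive flox/+ mice carrying tdTomato to flox/flox mates, giving 25% conditional knockouts plus Cre-negative flox/flox controls. Allow about six months from your first Cre by flox cross.

- Genotype for the deleted allele too, since some astrocyte drivers recombine in the germline, and check which parent should carry Cre.
- Include Cre-positive mice without the floxed allele.
- For CreER, start with tamoxifen at 75 mg/kg daily for five days, dose controls too, and wait three to four weeks.
- Check tdTomato against Sox9 and NeuN, since constitutive GFAP-Cre also hits neurons.
- Confirm transporter loss by staining or sorted-cell qPCR in at least three mice per genotype, ideally adding an uptake assay. Red cells aren't necessarily knockouts, because reporters often recombine more readily than the target.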